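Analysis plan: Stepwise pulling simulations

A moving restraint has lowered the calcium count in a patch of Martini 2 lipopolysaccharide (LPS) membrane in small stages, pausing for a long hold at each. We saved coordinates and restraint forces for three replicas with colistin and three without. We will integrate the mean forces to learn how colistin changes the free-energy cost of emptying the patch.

Most analysts would first check replica agreement, but replicas can agree by all freezing. Calcium withdrawal can immobilize the headgroup region, and colistin advances this transition, possibly flipping the comparison.

Before integrating, we will take equal intervals from every hold, average lateral density maps of calcium, LPS core and headgroup water, and measure phosphate fluctuations. Sharp spots, especially in water, together with fluctuations below those of unrestrained, colistin-free LPS will flag freezing. As an unvalidated precaution, we will compare only stages mobile in both systems. Without any, we cannot separate displacement from freezing.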